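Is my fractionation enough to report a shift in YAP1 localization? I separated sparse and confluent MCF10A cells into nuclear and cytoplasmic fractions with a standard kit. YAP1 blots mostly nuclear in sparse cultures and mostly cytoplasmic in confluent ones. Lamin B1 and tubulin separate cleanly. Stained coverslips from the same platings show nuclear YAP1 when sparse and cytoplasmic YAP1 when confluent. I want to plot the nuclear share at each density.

Yes, go ahead. Calculate nuclear signal divided by nuclear plus cytoplasmic signal, correcting for the proportion of each fraction loaded.

YAP1 can wash out during extraction, so DSP crosslinking is useful when visibly nuclear protein blots as soluble, or when you measure chromatin association through harsh washes. You are measuring localization and your coverslips agree with your blots, so ordinary fractionation is appropriate.

Labs differ in how much leakage they see, for unknown reasons, so keep checking replicates against staining. Report a localization shift, without claiming complete recovery or chromatin binding.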